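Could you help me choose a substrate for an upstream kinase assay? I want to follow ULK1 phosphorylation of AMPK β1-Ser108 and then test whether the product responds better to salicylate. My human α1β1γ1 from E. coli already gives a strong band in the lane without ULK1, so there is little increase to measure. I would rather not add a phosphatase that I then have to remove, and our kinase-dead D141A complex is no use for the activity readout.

Express α1-C176S complex in E. coli. Wild-type autophosphorylates Ser108 during expression, whereas this mutant should emerge without that phosphate yet remain activatable, so you need no phosphatase. Supporting evidence is limited, so blot your starting material.

Incubate with ULK1 and MgATP, initially for 30 minutes, and verify that pSer108 appears without pThr172. Then compare activation by 10 mM salicylate against a sample incubated without ULK1. It should increase, because pSer108 stabilises the drug pocket. Include C176S complex carrying β1-S108A, since ULK1 also modifies other sites.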